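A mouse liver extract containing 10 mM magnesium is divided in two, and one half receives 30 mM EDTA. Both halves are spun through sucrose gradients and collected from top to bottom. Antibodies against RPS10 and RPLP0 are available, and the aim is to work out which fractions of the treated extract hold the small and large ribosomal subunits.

Start from what produces a band. In fraction i, the signal is

Sᵢ = k × fᵢ × (boundᵢ + releasedᵢ),

where k is the detection response and fᵢ is the proportion loaded. The antibody sees both pools, so bands map a subunit only while the released term is small.

EDTA breaks that condition, because removing magnesium loosens the rRNA that holds proteins in place. In human lysate, 30 mM appears to release essentially all RPS10 and some RPLP0. With the bound term near zero, RPS10 marks the top of the gradient and misses the small subunit. Borrowing positions from the untreated gradient also fails, since loosened subunits sediment more slowly.

Position must therefore come from the RNA itself. Extract it from every fraction and locate intact 18S and 28S rRNA in each gradient. Then blot everything, including the loading zone. Dividing by fᵢ and taking a ratio cancels k:

Released share = Σ(Sᵢ/fᵢ) over light fractions lacking the matching rRNA ÷ Σ(Sᵢ/fᵢ) over all fractions.

The human evidence is limited and qualitative, so measure this share in liver, and accept only markers that follow their rRNA.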